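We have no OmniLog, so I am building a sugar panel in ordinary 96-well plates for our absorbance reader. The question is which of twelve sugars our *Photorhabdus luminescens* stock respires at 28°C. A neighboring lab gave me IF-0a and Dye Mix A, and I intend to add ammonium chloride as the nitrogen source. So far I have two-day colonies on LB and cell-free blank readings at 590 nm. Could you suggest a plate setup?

Color in these wells arises when respiring cells reduce a tetrazolium dye, so it depends on the surrounding fluid as well as the sugar. Your mix could make usable sugars look negative on any reader. IF-0a reportedly suppresses respiration and growth in *Photorhabdus*, and ammonium is unlikely to meet its nitrogen needs.

Change the base first. Make sterile M9 without ammonium from 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂, at pH 6.8. Add 1× dye and 0.05% Casamino Acids, keeping the latter low because it also supplies carbon. If you later screen nitrogen sources, swap it for 20 mM D-mannose.

Suspend colonies in this mix to 85% transmittance, dilute another 1:100, and load 100 µL per well in triplicate. Read every 15 minutes for 48 hours, accepting only sugars that consistently outpace sugar-free wells.

The inhibition is thinly documented, so include matched wells of each base containing both mannose and Casamino Acids. Paler IF-0a wells would support it for your stock.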